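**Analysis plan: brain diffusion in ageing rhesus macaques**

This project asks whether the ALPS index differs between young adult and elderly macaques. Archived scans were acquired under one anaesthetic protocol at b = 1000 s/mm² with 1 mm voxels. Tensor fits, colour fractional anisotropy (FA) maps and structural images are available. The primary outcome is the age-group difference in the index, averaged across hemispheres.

A quick comparison could report age-related fibre loss as a perivascular change. Left–right axons crossing the measured tracts elevate Dxx without visibly altering colour or FA, so animals retaining more of them would score higher.

**Screening.** We will blacken colour FA voxels whose middle-to-smallest eigenvalue ratio, λ2/λ3, exceeds 1.8. This value rests on limited human evidence. We will lock it only after pilot macaque images show darkened known crossings and preserved coherent tracts.

**Placement.** A rater unaware of age will sample the blue projection and green association bands bilaterally at the lateral ventricle bodies. Regions must contain no blackened voxels or lesions. Their size will be fixed during piloting to fit macaque tracts.

**Outcome.** We will calculate (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc) from these regions and from others drawn independently without screening, and present both age contrasts.

**Interpretation.** A contrast that shrinks with screening may partly reflect anatomy. Screening can also discard true perivascular signal and overlook shallow crossings, so we will make no claim to have measured clearance.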